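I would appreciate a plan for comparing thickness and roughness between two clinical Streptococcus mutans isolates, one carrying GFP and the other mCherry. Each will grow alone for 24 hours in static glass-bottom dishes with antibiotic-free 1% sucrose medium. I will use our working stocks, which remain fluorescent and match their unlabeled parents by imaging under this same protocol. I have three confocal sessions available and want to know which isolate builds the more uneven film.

One color per isolate is enough here. The concern with this design arises when labeled stocks are unchecked. In static sucrose culture, an isolate can produce a lawn with a GFP construct and aggregates with an mCherry construct, allowing a labeling effect to pose as an isolate trait. Your stocks already match their parents under the conditions you will use, they still fluoresce, and you are growing them separately. You can go straight to the comparison.

1. Prepare a fresh, independent culture of each stock for each session. Include both isolates every time, so that day-to-day variation does not become an isolate difference.

2. Adjust the cultures to equal starting density and inoculate duplicate dishes. Keep the medium, volume, surface and incubation as your protocol specifies.

3. At 24 hours, rinse all dishes in the same gentle way, and alternate the isolates in the imaging order.

4. Collect stacks at five or more positions chosen in advance per dish, from the glass to above the tallest structure. Use the same objective and z-step throughout. Set each channel to avoid saturation and retain those settings across sessions.

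5. Segment the stacks by a consistent rule relative to each channel's background, and inspect the outlines against the raw images. Raw green and red brightness are not comparable measures of biomass.

6. Calculate mean thickness for each field. For roughness, take the mean absolute deviation of local thickness from that mean and divide it by the mean.

7. Average fields within dishes and dishes within cultures, giving three independent values per isolate. Plot these and report the mean within-session difference with its confidence interval.

Keep your present colors and spend all three sessions comparing the two isolates.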